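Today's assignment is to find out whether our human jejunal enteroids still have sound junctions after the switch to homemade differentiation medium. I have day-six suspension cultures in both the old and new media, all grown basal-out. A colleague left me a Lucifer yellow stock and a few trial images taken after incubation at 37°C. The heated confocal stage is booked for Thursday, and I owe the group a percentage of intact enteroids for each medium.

I should preload the lumens, measure how well they keep the dye, and confirm that EDTA releases it. In differentiated basal-out enteroids, apical pumps face a closed space and can fill it with Lucifer yellow. A bright lumen may thus be perfectly sealed, and an exclusion cutoff could make me discard the better medium.

Before Thursday, I'll stain for ZO-1 or actin to confirm polarity. I also need a pilot, because the evidence for accumulation is slim and other labs' results are mixed. I'll try 100 µM dye at 37°C for 30 minutes and adjust the time to where the signal flattens. Should healthy lumens stay dark and fill only with EDTA, exclusion may suit our line after all.

On the day, I'll load both cultures and mark about 40 enteroids in each. Small, round, thin-walled ones get their own tally, as they may be too immature to seal. I'll revisit each position over 90 minutes, keeping calcium in the medium. R is the lumen's intensity divided by that of the bath beside it. Retention is R(t)/R(0), with the clock starting when loading ends.

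Next comes EDTA, in excess of the combined calcium and magnesium, and a final image 30 minutes later. I expect R to sink toward one. My cutoff will lie between the untreated and EDTA retention values, and an enteroid counts as intact only if it loads, holds and releases. I'll list nonloaders as undetermined, since they could be leaky or simply pumping poorly.

Two extra wells per medium are worthwhile. In one, I'll remove the bath dye and track background-subtracted luminal intensity against its starting level, in case continued pumping hides a slow leak. In the other, I'll load with Ko143 to inhibit BCRP. That pump is only the probable cause, and the new medium could change its activity.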